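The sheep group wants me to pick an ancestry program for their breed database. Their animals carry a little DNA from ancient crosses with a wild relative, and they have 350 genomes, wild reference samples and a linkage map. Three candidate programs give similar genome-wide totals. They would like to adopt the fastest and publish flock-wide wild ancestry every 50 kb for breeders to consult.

Matching totals tell me little about whether these programs put wild DNA in the same places. Even a correlation across 50 kb bins could flatter them, since it blends broad agreement with local disagreement. When introgression is ancient and sparse, concordance can be poor through hundreds of kilobases and become strong only at several megabases. More sheep won't reveal fragments that a program cannot see.

To separate the scales, I'll place each output on a common grid. At every position I'll take half the difference between neighboring block means, for blocks of 1, 2, 4 and more points. These are maximal overlap Haar coefficients. I'll correlate them between programs at each width, with length-weighted chromosomes and a chromosome jackknife, then repeat for mean posteriors and different calling thresholds.

Next I'll correlate each version with recombination. Negative values at small widths would make me suspect preferential detection of the long fragments that survive where crossovers are rare. Breeders might mistake those peaks for useful wild genes.

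I have no established cutoff for sheep, and agreement cannot prove accuracy. I'll recommend publishing no finer than the scale these programs reproduce.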